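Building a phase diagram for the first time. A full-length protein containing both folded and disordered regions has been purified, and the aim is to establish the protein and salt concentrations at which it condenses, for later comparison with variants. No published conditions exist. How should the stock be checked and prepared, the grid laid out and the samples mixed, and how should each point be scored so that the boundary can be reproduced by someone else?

Run a coarse grid scored by microscopy, then refine the boundary by measuring the protein left in solution.

1. Finish purification with size exclusion in, for example, 20 mM HEPES pH 7.5, 500 mM NaCl and 1 mM TCEP, noting the oligomeric state. Check for truncations by gel and for nucleic acid by A260/A280 (ideally about 0.6). Freeze single-use aliquots at 200 µM or more, if soluble.
2. Spin each thawed aliquot at 20,000 g for 10 minutes and remeasure its concentration.
3. Cross 1, 2, 5, 10 and 20 µM protein with 75, 100, 150, 300 and 500 mM NaCl, counting salt from the stock. Include buffer blanks.
4. Make 20 µL samples, adding protein last and mixing identically. Use sealed, passivated glass-bottom wells at a fixed temperature.
5. At 30 minutes, image three preset fields. Score them blind as clear, droplets or aggregates, using a written rule such as ten round objects in every field. Confirm fusion and reversibility in representative wells.
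6. Repeat near the boundary in finer steps, on three days with two preps. Spin down positive samples at the assay temperature and measure the supernatant, which estimates the saturation concentration and is the best number for comparing variants.

If nothing condenses, try more protein or lower salt, then 5% PEG 8000. If the protein purifies as large, stable oligomers and only aggregates, assembly may be tying up its disordered regions. Try an assembly-defective mutant, or premix and assay in just enough urea to dissociate it while the core stays folded by circular dichroism, bearing in mind that urea shifts the boundary.

Report the last clear and first positive concentrations, and run wild type beside every variant.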